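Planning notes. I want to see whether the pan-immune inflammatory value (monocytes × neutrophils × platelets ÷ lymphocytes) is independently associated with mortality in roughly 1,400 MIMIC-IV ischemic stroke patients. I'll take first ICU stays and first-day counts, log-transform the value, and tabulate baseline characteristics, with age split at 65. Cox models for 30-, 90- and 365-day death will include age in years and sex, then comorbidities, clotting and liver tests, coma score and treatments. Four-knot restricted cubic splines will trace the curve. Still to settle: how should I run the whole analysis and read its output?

Age influences both blood counts and death, so adjusting only for over or under 65 could leave confounding. However, that split appears only in the baseline table. The Cox models use age in years, which controls it adequately, and an age spline is an easy sensitivity check.

I'll put counts in consistent units, exclude values that make the logarithm undefined, and multiply impute missing covariates. Using log base 2 gives a hazard ratio per doubling. For each horizon, I'll fit crude, age-and-sex and fully adjusted models, censor survivors at that horizon, and check proportional hazards with Schoenfeld residuals. Knots go at the 5th, 35th, 65th and 95th percentiles, with the median as reference. The overall spline test addresses association, the nonlinearity test addresses curvature, and sparse tails deserve little weight.

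The plan can run as written. A fully adjusted hazard ratio above 1, with a 95% interval excluding 1, means that higher values are associated with mortality independently of the measured covariates. If the curve bends significantly, I'll report hazard ratios at selected values along it.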